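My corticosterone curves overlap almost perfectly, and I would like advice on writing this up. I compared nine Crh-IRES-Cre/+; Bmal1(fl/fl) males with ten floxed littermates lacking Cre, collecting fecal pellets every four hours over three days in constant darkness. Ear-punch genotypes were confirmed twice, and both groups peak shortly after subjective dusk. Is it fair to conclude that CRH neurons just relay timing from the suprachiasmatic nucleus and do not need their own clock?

Not yet, because your mutants probably still have that clock. With only one Crh-IRES-Cre allele, BMAL1 protein persists in paraventricular CRH neurons of floxed mice, and overlapping curves are what you would expect. Ear punches establish inheritance but cannot show protein loss in the brain.

Mate your Cre-positive floxed males to females of the same genotype. About one pup in four will be Crh(Cre/Cre); Bmal1(fl/fl), recognizable by a knock-in band with no wild-type Crh band. Those are your knockouts. If someone objects that Cre should always stay heterozygous, meet the concern with Crh(Cre/Cre); Bmal1(+/+) controls, which must be normal for the comparison to stand.

Not every lab gets the same outcome, so see for yourself. Double-label CRH and BMAL1 in both floxed Cre genotypes, perfusing a day after intraventricular colchicine.

Once deletion is confirmed, repeat your collection and examine each mouse's amplitude and peak time. Loss of this clock should give smaller, irregularly timed peaks with similar troughs. Only a normal rhythm after verified deletion would support your relay interpretation.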